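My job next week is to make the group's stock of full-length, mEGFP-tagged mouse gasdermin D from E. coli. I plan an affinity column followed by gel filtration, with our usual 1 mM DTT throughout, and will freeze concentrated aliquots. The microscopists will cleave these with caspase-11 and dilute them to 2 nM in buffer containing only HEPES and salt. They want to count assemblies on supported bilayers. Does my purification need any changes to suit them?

The DTT makes me pause. When cleaved mouse protein at 2 nM sits in 1 mM reductant, it gives fewer spots on washed PI(4,5)P2 bilayers. That varies between labs, so anyone wanting reductant in that incubation should test their own batch. But my DTT belongs to the purification of full-length protein, and the microscopists will dilute into plain HEPES and salt. Protein purified in 1 mM DTT still binds membranes once it has been cleaved and diluted. I'll make the column buffers as usual, DTT included.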